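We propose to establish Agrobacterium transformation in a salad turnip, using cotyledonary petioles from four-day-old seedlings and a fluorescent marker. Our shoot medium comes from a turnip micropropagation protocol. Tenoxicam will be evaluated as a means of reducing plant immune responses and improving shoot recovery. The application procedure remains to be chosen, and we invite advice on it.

The open procedure includes a consequential choice, namely when protection begins relative to the insult. Tissue may have to be conditioned beforehand, in which case simultaneous treatment makes an effective compound look inert. If you simply dose the turnip at inoculation, you could reject tenoxicam for the wrong reason.

In Chinese cabbage, germinating donors on 50 µM gives around 40% more shoots, probably through early lowering of defences, while treatment during co-cultivation or shoot induction gives no advantage. Results in Brassica are mixed, so turnip needs its own test. Please specify 50 µM at each of those three stages separately, with solvent controls and three replicates of 50 explants.

The borrowed medium may also suit only unchallenged tissue, since infected Chinese cabbage regenerates less and needs more NAA. Add a series running upward from your current NAA concentration, at fixed cytokinin, and perform it on inoculated turnip explants.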